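Put a dye on a small molecule and you may change the company it keeps. Take two peptide building blocks that assemble into fibres, each carrying its own colour. Exchange the colours, and their apparent mixing can change, even with sparse labelling. The dyes probably perturb each partner differently, so chemists rank mixing with unlabelled samples.

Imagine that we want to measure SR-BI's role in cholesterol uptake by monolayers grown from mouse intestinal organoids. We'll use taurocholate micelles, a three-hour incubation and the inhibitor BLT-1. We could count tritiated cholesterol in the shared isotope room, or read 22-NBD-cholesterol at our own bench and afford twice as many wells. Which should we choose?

One option adds a sizeable chemical group, which can shift a molecule's preferences among its surroundings. Our building block is cholesterol, and its company is the micelle and the receptor. If NBD loosens its dependence on them, we'll underestimate SR-BI.

In micelle-fed Caco-2 cells, NBD can hide the receptor altogether, probably through passive entry. Its signal survives 10 µM BLT-1, while uptake of 21-methylpyrenyl-cholesterol drops by over 60%. For organoids this is only a suspicion, and the wider evidence is mixed: deleting SR-BI can lower NBD uptake in mouse macrophages.

So take the tritium, even with fewer wells. If you hope to use NBD later, even as a passive control, compare both tracers with and without BLT-1 and SR-BI knockdown. A fall in counts with steady fluorescence would tell you to keep measuring the receptor with tritium.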